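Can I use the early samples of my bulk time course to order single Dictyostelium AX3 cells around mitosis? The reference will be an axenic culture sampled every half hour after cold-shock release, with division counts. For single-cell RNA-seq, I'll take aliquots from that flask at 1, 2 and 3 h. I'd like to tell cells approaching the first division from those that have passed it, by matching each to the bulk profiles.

Yes. Early samples can mislead when the cells being staged come from an unsynchronized culture, whose cytokinesis markers match genes peaking 5–7 h after release. Your single cells come from the reference flask during its first division. They share its cold exposure and recovery, so the early profiles describe the very population you are staging.

Use the counts to locate the division wave, and take bulk samples spanning it, roughly 0–4 h. Normalize both datasets and select genes that vary over that interval and are detected well in single cells. Correlate each cell, or each cluster's average if coverage is sparse, with every bulk profile. Assign the best-matching time and place it before, during or after the rise in cell number.

As a routine check, later aliquots should shift toward later assignments, and the share called post-division should increase along with the counts. Describe the positions as inferred, since they come from expression and each bulk sample mixes stages. Go ahead with the first division as your reference.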